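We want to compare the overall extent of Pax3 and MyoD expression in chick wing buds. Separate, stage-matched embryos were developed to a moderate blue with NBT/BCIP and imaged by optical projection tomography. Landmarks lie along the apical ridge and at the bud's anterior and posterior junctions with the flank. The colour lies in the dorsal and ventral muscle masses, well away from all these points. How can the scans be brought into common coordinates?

Each scan records anatomy through autofluorescence and expression through absorption. When dark precipitate hides a thin landmark epithelium, its signal tends to map falsely into the tissue beneath. Here the colour is remote from the landmarks, so their positions are sound and ordinary registration applies.

Specimen points pᵢ correspond to reference points qᵢ, so fit the thin-plate spline T that minimises bending subject to T(pᵢ) = qᵢ. Check the anatomical match. Because both channels share coordinates, signal at x belongs at T(x). Transfer it and compare the broad domains, keeping the present stain.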